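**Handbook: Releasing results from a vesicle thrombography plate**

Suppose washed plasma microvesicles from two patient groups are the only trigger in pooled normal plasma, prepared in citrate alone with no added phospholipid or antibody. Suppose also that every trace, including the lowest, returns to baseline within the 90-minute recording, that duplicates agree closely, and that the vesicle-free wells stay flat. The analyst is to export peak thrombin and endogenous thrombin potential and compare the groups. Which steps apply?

1. Look at the tail of the weakest curve. Trouble arises when the plasma's tissue factor pathway inhibitor (TFPI) damps weak vesicles so much that their curves do not finish, as it does for most healthy-donor preparations. The area is then unavailable and the peak is overestimated. On this plate even the lowest trace finishes, so both values are usable.
2. Review the duplicates, because weak samples with long lag times tend to repeat poorly. These agree closely and can be averaged.
3. Inspect the blank. Its flat trace shows that the signal depends on the vesicles.
4. Keep every sample in the analysis. Bias enters when weak samples are discarded for lack of a value, and none needs discarding here.
5. Record the plasma conditions with the results. The absence of added phospholipid matters because it preserves differences between groups.
6. Do not schedule a repeat with anti-TFPI antibody. Blockade in plasma without corn trypsin inhibitor serves to complete curves, and these are already complete. Export the values and carry out the planned comparison.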